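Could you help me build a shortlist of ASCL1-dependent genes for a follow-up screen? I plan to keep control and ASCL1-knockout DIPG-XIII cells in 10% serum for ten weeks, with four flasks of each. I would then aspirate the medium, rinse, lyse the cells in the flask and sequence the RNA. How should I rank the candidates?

Change the harvest before you rank anything. Both genotypes attach in serum, but controls regrow floating spheres after two to three weeks of heavy death, and aspirating throws those away. By week ten, the attached controls have almost no ASCL1 and express much the same genes as knockouts, so your shortlist would miss most of the difference.

Save floating cells whenever you feed. At harvest, collect control spheres, attached controls and attached knockouts separately, and measure ASCL1 in each. Compare each control fraction with the knockouts, and draw your candidates mainly from the sphere comparison.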